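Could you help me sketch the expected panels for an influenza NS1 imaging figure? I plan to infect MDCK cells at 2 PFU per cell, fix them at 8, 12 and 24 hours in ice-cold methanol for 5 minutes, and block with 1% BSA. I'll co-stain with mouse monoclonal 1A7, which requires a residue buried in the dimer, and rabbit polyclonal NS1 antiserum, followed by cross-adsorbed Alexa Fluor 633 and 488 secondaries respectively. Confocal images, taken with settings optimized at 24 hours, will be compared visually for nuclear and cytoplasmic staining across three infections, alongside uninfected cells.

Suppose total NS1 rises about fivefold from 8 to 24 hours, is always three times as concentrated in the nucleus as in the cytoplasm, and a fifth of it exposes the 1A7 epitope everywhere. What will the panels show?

I'll start with the relative concentrations. If I call cytoplasmic NS1 at 8 hours 1 unit, the nucleus holds 3, and by 24 hours they hold 5 and 15. The 1A7-accessible pool is a fifth of each: 0.2 and 0.6 early, then 1 and 3 late. The nuclear-to-cytoplasmic ratio is therefore three in both channels throughout.

Could unequal channel brightness make the distributions look different? If 1A7 were much dimmer, its cytoplasmic signal might sink into background and make it look exclusively nuclear. But each channel is optimized at 24 hours, which should largely compensate for the smaller pool and the different dyes. The faintest compartment, the 8-hour cytoplasm, is then about 7% of the 24-hour nucleus. Background would have to approach that level to hide it. With abundant NS1 and low far-red autofluorescence, I expect it to be faint but detectable, and the uninfected cells will show the floor.

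I also wonder whether methanol could expose the buried residue by unfolding NS1. That would matter for claims about monomers in living cells, but with exposure taken as a uniform fifth, it doesn't alter these panels.

So I would sketch the same pattern in both channels: bright nuclei over weaker, diffuse cytoplasm, dim at 8 hours, intermediate at 12 and about five times the early intensity at 24. The 1A7 images may be grainier, but with separately optimized settings they needn't look five times dimmer. Merges should have roughly the same hue in both compartments and at all times, with no 1A7-specific location or redistribution. Uninfected controls should be essentially dark, and at 2 PFU per cell roughly one cell in seven may also be negative at the earliest time.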